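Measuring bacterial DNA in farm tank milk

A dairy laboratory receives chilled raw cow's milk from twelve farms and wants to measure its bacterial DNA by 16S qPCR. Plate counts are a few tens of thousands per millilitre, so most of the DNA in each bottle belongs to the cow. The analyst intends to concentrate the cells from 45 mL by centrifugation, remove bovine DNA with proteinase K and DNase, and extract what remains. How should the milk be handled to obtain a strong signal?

Add EDTA while the milk is still whole. Mix each 45 mL sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM EDTA. Only then centrifuge at 13,000 × g for 20 minutes at 4 °C. EDTA binds the calcium that holds casein micelles together, so the cells reach host depletion in an unclotted pellet.

It is tempting to centrifuge first and briefly treat the clot with EDTA, since the chelator looks sufficient on paper. Expect this to cost nearly two qPCR cycles. The signal ratio is (1 + E)^ΔCt, where E is amplification efficiency, so with E near 1 the loss is three- to fourfold. Leftover casein probably hinders proteinase K.

Use the same order for every farm, and judge extracts by 16S qPCR against blanks, because successful depletion itself removes about nine-tenths of the total DNA.

The evidence is limited, and it does not separate timing from dose or contact time. To check the benefit, prepare replicate aliquots of one milk both ways, including template dilutions to reveal inhibition.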